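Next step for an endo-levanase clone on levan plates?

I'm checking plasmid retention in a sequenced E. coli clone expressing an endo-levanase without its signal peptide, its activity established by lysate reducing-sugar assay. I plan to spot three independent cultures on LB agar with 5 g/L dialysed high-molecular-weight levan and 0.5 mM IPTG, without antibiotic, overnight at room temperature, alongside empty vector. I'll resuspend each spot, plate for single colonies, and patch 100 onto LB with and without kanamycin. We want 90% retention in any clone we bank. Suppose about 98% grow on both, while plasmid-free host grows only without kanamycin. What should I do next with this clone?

The main question is whether anything on those plates could make retention look better than it is. Levan might do that if digesting it rewarded plasmid carriers. Without a signal peptide, though, your enzyme should stay mostly in the cytoplasm, and high-molecular-weight levan cannot get in. Lysed cells may release some enzyme, but its products would be mainly fructooligosaccharides, available equally to neighbours without the plasmid, on a medium already rich in nutrients. Dialysis has also removed most small sugars that came with the polymer. I can't see meaningful selection there.

Could kanamycin carried over from the starter cultures be doing the selecting? A small spot's worth diffuses into a far larger volume of agar, so it should fall below inhibitory levels early. False positives on the patch plates are also unlikely. You isolate single colonies first, which separates carriers from cells that lost the plasmid, and your plasmid-free host shows that the antibiotic works.

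Resistance does report the marker and not the insert, but you have already sequenced the clone and shown activity in lysate. Nothing here suggests that either has changed. A missing halo on the levan plates wouldn't suggest it either, given where the enzyme sits. One night at room temperature cannot predict a long production run, but growth under induction without selection is a reasonable challenge for a stock you will normally keep uninduced and selected.

That leaves sampling. If you patched 100 from each culture, 98% overall puts the plausible range at about 96 to 99%. Even if you meant 100 in total, the lower confidence limit is around 93%, still above your cutoff.

I'd be comfortable calling this a pass, so bank the clone. Grow it from your verified, uninduced material in LB with kanamycin, add glycerol, and freeze aliquots at −80 °C.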